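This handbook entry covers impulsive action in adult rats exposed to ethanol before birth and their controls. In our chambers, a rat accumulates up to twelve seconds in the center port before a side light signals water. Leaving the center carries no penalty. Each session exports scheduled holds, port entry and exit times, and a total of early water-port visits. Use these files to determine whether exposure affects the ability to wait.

1. Score quick pre-cue withdrawals and returns separately from early water-port visits. These canceled responses are several times commoner and can reveal impairments the exported total misses.
2. Set flicker and disengagement cutoffs blind to exposure, filtering gently to preserve real withdrawals.
3. Calculate events per trial, including repeats but excluding correction trials, so animals are comparable.
4. Separate holds at a preselected boundary, such as four seconds, because easy trials dilute effects.
5. Test exposure, hold length and their interaction, accounting for sex, litter and repeated measures. Report both outcomes, since neither is guaranteed to be more sensitive.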